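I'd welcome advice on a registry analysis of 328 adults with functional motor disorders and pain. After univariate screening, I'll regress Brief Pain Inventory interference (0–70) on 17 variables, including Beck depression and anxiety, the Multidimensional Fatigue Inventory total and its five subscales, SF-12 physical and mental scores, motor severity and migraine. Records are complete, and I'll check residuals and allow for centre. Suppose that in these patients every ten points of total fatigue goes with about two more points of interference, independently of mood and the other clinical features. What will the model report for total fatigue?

Multiple regression estimates each coefficient by asking how the outcome changes when that predictor moves and all the others stay fixed. The Multidimensional Fatigue Inventory total is the sum of its five subscales, so it cannot move while all five are fixed. With complete records, that dependence is exact in every patient. You could add any amount to the total's coefficient, subtract the same amount from each subscale's coefficient, and obtain identical predictions.

The model as specified therefore has no unique estimate for total fatigue. Depending on the software and variable order, it will return an error, mark the total as omitted or NA, or drop one subscale. That last outcome is the easiest to misread. A number appears beside the total, but with the other four subscales held fixed, it is really the slope for the dropped subscale. It might land near 0.2 if all five contribute equally, but it will be less precise and may be nonsignificant despite a real overall association.

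Neither residual checks nor allowing for centre will fix this, and more patients wouldn't either. Univariate screening is likely to pass all six fatigue scores because they carry overlapping information.

Fit the main model with the total and leave out the subscales. Under your supposition, it should then give about 0.2 interference points per fatigue point, or two per ten, subject to sampling error. Choose the covariates on clinical grounds, and think particularly about the SF-12 scores: they include items on energy and pain interference, so adjusting for them may shrink the association you want to estimate.

If you also want to know which aspects of fatigue matter, fit a second model with the five subscales and no total, and test them jointly before interpreting their individual coefficients.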